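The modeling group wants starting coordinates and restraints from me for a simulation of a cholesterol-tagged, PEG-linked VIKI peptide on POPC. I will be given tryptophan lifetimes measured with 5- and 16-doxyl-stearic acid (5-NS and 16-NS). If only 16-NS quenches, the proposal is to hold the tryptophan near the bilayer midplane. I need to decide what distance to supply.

That restraint would build an unsupported depth into every trajectory. These anchored peptides show 16-NS-only quenching in POPC while their tryptophan is at least partly exposed to water.

I will request acrylamide titrations and emission spectra with and without vesicles. I expect a quenching constant near its buffer value and a red shift, which together indicate at least partial exposure. I will also request a di-8-ANEPPS titration to confirm binding independently. Since none of these measures a distance, I will send the model with its cholesterol in the bilayer and its tryptophan unrestrained.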